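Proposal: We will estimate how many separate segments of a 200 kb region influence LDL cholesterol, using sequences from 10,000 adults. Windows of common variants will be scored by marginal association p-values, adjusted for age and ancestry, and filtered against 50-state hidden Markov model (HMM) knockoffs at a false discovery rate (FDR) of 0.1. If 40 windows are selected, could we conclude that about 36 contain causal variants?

Review: That subtraction relies on artificial controls to count the errors, while the score credits each candidate with the effects of anything correlated with it. Such a count is fair only if a control picks up as much secondhand signal as the candidate it imitates. If it picks up less, inert candidates win too often and few errors register.

Here a null window borrows association from nearby cholesterol variants, and its HMM knockoff probably borrows less. The figure of 36 could therefore be too high, making a few causal segments look like many.

With marginal p-values, HMM knockoffs can exceed the target FDR even with 50 states and only common variants. Please use sequential regression knockoffs, which hold the target in simulated data of this kind. Cluster tightly linked variants and interpret them together. Regress each dosage in turn on correlated neighbours outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values, generating five sets jointly.

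Next, validate the generator and score together. Simulate hundreds of traits on our genotypes, run the whole pipeline, and average the fraction of selected windows with no causal variant, counting empty selections as zero. Describe roughly a tenth of the list as false only if that average meets the target.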